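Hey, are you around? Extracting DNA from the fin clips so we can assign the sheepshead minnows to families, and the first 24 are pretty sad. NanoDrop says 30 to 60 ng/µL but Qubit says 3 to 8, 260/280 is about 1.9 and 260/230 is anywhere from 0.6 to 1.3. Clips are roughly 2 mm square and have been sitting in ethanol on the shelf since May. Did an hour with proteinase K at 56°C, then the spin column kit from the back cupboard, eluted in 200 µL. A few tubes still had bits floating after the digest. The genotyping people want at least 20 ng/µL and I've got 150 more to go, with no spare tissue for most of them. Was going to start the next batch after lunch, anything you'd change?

Elute in much less. You recovered 0.6 to 1.6 µg, so dilution is the main problem, followed by incomplete digestion. Trust the Qubit, since NanoDrop also counts RNA and contaminants.

1. Blot the clips, air dry for 10 to 15 minutes and snip them up, cleaning tools between fish.
2. Digest for at least three hours with mixing, ideally overnight. If soft tissue remains, add fresh proteinase K. Spin out any leftover fin rays.
3. Check that the wash buffers had ethanol added, and warm any precipitated lysis buffer.
4. Repeat the final wash and spin dry for three minutes, as the low 260/230 may be salt carryover.
5. Elute in 30 to 40 µL of warm buffer, if the kit allows. Wait five minutes, spin, then pass the same eluate through again. Keep a second elution separately.

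After lunch, start just six fish that have spare tissue, and Qubit them before committing the rest. If total yield drops, compare against a fresh kit.

Rescue the first 24 by bead cleanup or ethanol precipitation with glycogen, finishing in about 20 µL and trying a couple first. Ask the genotyping people for their minimum volume too, and whether they'd accept 10 ng/µL for the stragglers.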